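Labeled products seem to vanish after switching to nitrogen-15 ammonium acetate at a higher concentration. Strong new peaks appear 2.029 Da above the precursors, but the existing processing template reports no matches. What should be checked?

Check the template's isotope settings first, because those new peaks are very likely your products. Reductive amination of one carbonyl with nitrogen-15 adds one 15N and three H and removes one O, a net gain of 2.0287 Da. With ordinary nitrogen the gain is 1.0316 Da, so an unchanged template is searching 0.9970 Da too low.

1. Change the expected shift to 2.0287 Da, and add 4.0573 Da for double labeling. These apply to singly charged ions of the same type.
2. Allow 15N (15.000109 Da) in formula assignment as a separate element, from zero to two atoms. Keep 14N available for native nitrogen.
3. Review the filters. Deisotoping can discard labeled peaks as satellites or for lacking a 14N partner, and the nominal-mass nitrogen rule fails with one 15N. Make sure double bond equivalent calculations count both isotopes.
4. Check five to ten strong pairs by hand, then reprocess the existing files at your usual tolerance, typically 1 to 3 ppm. If the manual matches work but the template still fails, compare its ion type and calibration settings with the raw data.

The exact spacing separates the main alternatives. Simple reduction to an alcohol adds 2.0157 Da, and two carbon-13 atoms add 2.0067 Da, so neither fits a well-measured 2.029.

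The higher concentration is unlikely to be the problem, but it can increase ammonium adducts in positive mode. A 15N ammonium adduct of a compound with one less oxygen than the precursor has exactly the same formula as the protonated product. To exclude this, run a control with labeled salt but no reductant through the same cleanup. True products should be absent or much weaker. If the peaks persist, desalt more thoroughly or use LC.

If the software cannot handle isotope labels, export the peak lists and match the 2.0287 Da difference in R or a spreadsheet. Nothing here suggests the reactions need repeating.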